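How can a convincing fit give a wrong number? Plastic particles often absorb pollutants in a quick burst, then more slowly. A single exponential forced through zero has no term for the burst, so it accommodates it by exaggerating the rate.

In fluorescence-guided surgery, stray lamp light can make the background climb with wavelength. Software that forbids a climbing background probably understates faint tumour-marker signals. In both cases, an adjustable number pays for a rigid assumption.

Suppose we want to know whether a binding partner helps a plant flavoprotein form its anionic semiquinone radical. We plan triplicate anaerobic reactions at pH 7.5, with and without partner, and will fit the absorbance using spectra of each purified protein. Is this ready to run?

The plan holds fixed something measured under other conditions, and any error there will pass into whatever can vary. Here the reference spectra are rigid, like the surgical background, and radical concentration is adjustable. A dimmer bound radical would be reported as less radical, making a helpful partner look useless.

Binding can indeed lower a semiquinone's absorbance while raising its yield. The evidence comes from one protein pair, so check this one first. Make the semiquinone with dithionite, add partner without more reductant, and compare the spectrum with the dilution-corrected sum of the separate ones. Then count radicals with and without partner by calibrated electron paramagnetic resonance, which detects unpaired electrons directly.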